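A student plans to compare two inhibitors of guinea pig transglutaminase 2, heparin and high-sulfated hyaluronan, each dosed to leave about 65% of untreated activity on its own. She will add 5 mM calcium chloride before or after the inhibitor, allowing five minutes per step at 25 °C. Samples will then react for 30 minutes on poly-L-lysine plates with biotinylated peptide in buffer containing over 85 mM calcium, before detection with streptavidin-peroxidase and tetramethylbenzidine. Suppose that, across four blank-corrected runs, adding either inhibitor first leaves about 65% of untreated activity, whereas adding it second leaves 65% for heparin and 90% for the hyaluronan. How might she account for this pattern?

The pattern suggests that the two inhibitors act differently. High-sulfated hyaluronan acts mainly on the calcium-free enzyme and hinders its activation, whereas heparin inhibits equally well whether or not calcium has already bound.

Transglutaminase 2 changes shape on binding calcium, shifting from a compact, inactive form towards an open, active one. If the hyaluronan binds a surface present in the calcium-free form, or covers calcium-binding sites, adding it first could hold some of the enzyme inactive. When calcium arrives first, that surface is rearranged or occupied, and inhibition falls from 35% to 10%. Because inhibition survives 30 minutes in more than 85 mM calcium, the state formed when the hyaluronan goes first must reverse only slowly. Heparin gives 35% inhibition in either order, consistent with a site that remains available after activation.

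One might wonder whether earlier exposure to calcium simply changes the enzyme's activity, making the hyaluronan appear weaker. To turn 65% into 90%, it would have to raise activity about 1.4-fold. However, both orders include calcium before the substrate, for ten minutes in one case and five in the other, and all samples then react in the same large excess of it. More decisively, the heparin samples undergo the same change in timing. A general 1.4-fold boost would have lifted them to about 90% too, yet they stay at 65%. Loss of activity during calcium preincubation would push the result in the opposite direction. Calcium timing alone therefore does not account for the difference.

She can reasonably propose that prior calcium binding largely protects the enzyme from high-sulfated hyaluronan but not from heparin. Stabilisation of the inactive conformation by the hyaluronan is a good working model, although order of addition does not itself locate the binding site.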